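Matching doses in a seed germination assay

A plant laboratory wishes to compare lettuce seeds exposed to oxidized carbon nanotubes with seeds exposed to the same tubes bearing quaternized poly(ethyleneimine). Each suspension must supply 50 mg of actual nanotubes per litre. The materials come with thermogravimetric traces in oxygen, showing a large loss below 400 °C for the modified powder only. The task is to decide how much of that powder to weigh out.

Base the dose on elemental nitrogen. Modified tubes may combust alongside their coating, so even blank-corrected traces can exaggerate polymer two- to threefold, leading you to add too many tubes.

Have the washed, dried powder, the starting tubes and the identical quaternized polymer analysed. Calculate the polymer fraction as w = (N_modified − N_starting)/(N_polymer − N_starting), then weigh 50/(1 − w) mg per litre. If w is 0.18, use 61 mg.

The thermal error is inferred from few materials and cannot serve as a conversion factor. Where possible, verify w from the polymer left unbound during preparation.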